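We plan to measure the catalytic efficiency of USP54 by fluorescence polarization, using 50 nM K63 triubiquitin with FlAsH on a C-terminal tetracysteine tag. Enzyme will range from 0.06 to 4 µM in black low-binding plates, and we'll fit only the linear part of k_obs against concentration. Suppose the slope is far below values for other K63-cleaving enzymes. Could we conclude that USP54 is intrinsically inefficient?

Saturation could flatten such a slope, but restricting the fit to the linear range deals with that.

The harder word is "intrinsically". Every well contains the same reporter, so the experiment can't reveal what that reporter does to the reaction. A probe that hinders catalysis simply gets counted as a property of the catalyst.

Your probe, FlAsH, impairs USP54, conceivably through its attraction to thiols, although the mechanism is unsettled. If that effect persists at 50 nM substrate, the slope would understate kcat/KM by an unknown amount, and you might go searching for an activating partner that the enzyme doesn't need.

So you couldn't draw that conclusion from FlAsH chains. Put a single cysteine in a C-terminal tail on the proximal ubiquitin, and label it with 1.1 equivalents of TAMRA–maleimide. Quench with 5 mM DTT and remove the excess by dialysis and size exclusion. Before the titration, choose a working enzyme concentration on unlabeled chains, starting from 300 nM with 3 µM substrate. Compare labeled and unlabeled chains there by Coomassie, and move to polarization once they agree.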